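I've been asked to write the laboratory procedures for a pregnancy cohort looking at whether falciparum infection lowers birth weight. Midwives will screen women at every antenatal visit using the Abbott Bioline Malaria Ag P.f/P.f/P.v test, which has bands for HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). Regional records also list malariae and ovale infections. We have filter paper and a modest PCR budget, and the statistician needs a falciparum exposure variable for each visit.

Defining exposure as "T1 or T2" would be easy, but T2 by itself appears to be the ordinary result for malariae and ovale. That definition would put women with other parasites into my falciparum group.

Would there be enough to matter? The falciparum share of T2-only results is roughly dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing only T2. If I suppose counts of 400, 40 and 20, with d at 0.03, I get 12/62.4, or about a fifth. Even a temporary falciparum label would then usually be wrong.

So this is what I need for valid tests.

1. Midwives will write down each band and take a dried blood spot before giving any drug.
2. T2 alone becomes "malaria positive, species unresolved". It counts as malaria, but not as falciparum exposure until confirmed. This is the rule I must stress in training.
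3. T1, with or without T2, becomes falciparum, and T3 alone becomes vivax. Coinfection remains possible, and a negative test can miss malariae or ovale.
4. Nobody will judge species by intensity, since malariae can give a strong band.
5. Unresolved women get prompt treatment that covers falciparum, following national pregnancy guidelines.
6. Their spots get first call on four-species PCR, with expert microscopy as the alternative. Any hrp2/3 deletion work requires PCR-confirmed falciparum. Women with ovale return so a clinician can plan relapse prevention, as primaquine cannot be given in pregnancy.

If confirmation falls through, I'll show falciparum positivity both without and with the unresolved visits.

My coefficients rest on thin evidence, especially for ovale, and laboratories don't all see this behaviour. Low-density infections in well women may cross-react less. I'll compare all band patterns with PCR in a subset, work out specificity for each non-target species because pooling can conceal a poor one, and substitute our own rates. Changing brands would mean validating again.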